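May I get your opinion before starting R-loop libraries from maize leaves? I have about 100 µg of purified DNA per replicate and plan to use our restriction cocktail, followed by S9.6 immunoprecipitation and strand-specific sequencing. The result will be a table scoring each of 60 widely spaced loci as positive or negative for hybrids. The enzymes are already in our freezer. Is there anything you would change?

Your plan is fine. Restriction digestion becomes a problem when you need hybrid boundaries, because it broadens peaks and puts most edges at cut sites. That task calls for mung bean nuclease, which locates junctions more faithfully than S1. Your table only records presence at well-separated loci, and you have ample DNA, so wider peaks will do no harm.

Digest with your cocktail, immunoprecipitate and sequence as planned. Include an aliquot pretreated with RNase H, and score a locus as positive when its enrichment is reproducible and disappears in that control.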